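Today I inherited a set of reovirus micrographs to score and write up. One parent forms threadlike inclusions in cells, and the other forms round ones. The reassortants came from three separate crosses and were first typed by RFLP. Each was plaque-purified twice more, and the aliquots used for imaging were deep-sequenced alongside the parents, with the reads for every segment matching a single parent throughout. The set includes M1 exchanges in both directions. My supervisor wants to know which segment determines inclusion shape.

Can I take the genotype table at face value? I would hesitate if it rested only on digests of stocks cloned by dilution. Such stocks can harbour both parents' copies of a segment, or carry mutations that no restriction site reveals, and either could lead me to credit the wrong segment.

Here, though, the very aliquots that went onto the coverslips were sequenced after further purification. The reads show one parental version of each segment and no additional changes. That answers both concerns, and another round of cloning would add nothing useful.

I will do the ordinary analysis. First I will score the images with the genotypes concealed. Then I will tabulate shape against parental origin for each of the ten segments, counting each independent reassortant once, however many cells were photographed. I am looking for a segment whose origin predicts shape across all three crosses, and the M1 exchanges will show directly whether swapping that segment switches the shape both ways. If one segment fits throughout, I will report it as the determinant.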